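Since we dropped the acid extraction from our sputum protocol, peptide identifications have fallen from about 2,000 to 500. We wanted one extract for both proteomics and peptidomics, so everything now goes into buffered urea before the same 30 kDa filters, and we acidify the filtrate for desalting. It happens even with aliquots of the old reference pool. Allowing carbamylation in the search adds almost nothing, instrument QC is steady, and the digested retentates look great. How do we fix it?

Put the acid back before the filter. Most likely it was releasing peptides from mucins, DNA and proteins. Urea alone can give peptide-poor filtrates, probably because peptides stay bound to the retained material or the membrane, and acidifying the filtrate comes too late.

You can still use one extract. Homogenise in urea, set aside a portion for proteomics, and bring the rest to pH 2 to 3 with about 1% TFA, checking the pH because the buffer and urea will resist. Leave it on ice for 15 minutes, spin at 16,000 g for 15 minutes, filter the supernatant and wash once with the same acid.

Alternatively, keep the urea neutral and add the acid-labile surfactant RapiGest to 0.05% for 30 minutes at room temperature before filtering. This can improve recovery from wound fluid, but needs checking in sputum.

Two other causes are worth considering. Mucin and DNA that the acid used to remove may be fouling the membrane, especially if spins are slower, and dilution and clarification should help. Sputum proteases may also survive in urea, particularly below 6 M. A shift towards short, ragged peptides would suggest that, and calls for immediate acidification.

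Compare the old method, the current method and urea with each additive on your reference pool. Judge by unique peptides, since protein counts can hide the difference. Also extract an undigested retentate with acid and refilter it. If the missing peptides appear, retention is confirmed.

If neither additive gets you near 2,000, split the sputum before extraction and use the original acid protocol for peptidomics, which also preserves comparability with your earlier data.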